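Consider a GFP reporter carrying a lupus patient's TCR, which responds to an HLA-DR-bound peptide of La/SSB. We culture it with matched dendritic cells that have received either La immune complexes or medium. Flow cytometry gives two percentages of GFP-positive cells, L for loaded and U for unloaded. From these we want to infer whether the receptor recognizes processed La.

Below saturation, write approximately U = B + E and L = B + E + A. Here B is HLA-independent background, A comes from added La, and E comes from peptides already displayed, possibly including the cells' own La. Then L/U = 1 + A/(B + E), which approaches one as E grows. Real autoreactivity can therefore look negative.

Blocking HLA-DR suppresses E, so estimate it as U with isotype minus U with blockade. If E is large, retain the TCR and measure L − U on monocytes or PBMCs, where E may be smaller. Attributing E to La requires knockdown and additional donors.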